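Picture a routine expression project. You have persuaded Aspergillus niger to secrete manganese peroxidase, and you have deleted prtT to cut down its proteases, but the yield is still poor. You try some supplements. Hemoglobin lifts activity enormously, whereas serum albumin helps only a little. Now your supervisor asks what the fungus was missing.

Notice that albumin is your only heme-free protein. It is a weak stand-in, and it can make you diagnose a heme shortage that isn't there. Even in this deletion strain, soy or milk can deliver hemoglobin's whole benefit, while hemin may deliver none. So grow cultures with 5 g/L soy protein or 7.5 g/L skim milk, beside equal doses of hemoglobin and plain medium. If either keeps pace with hemoglobin, you don't need added heme. Labs do disagree here, so check your own strain, and include freshly made hemin.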